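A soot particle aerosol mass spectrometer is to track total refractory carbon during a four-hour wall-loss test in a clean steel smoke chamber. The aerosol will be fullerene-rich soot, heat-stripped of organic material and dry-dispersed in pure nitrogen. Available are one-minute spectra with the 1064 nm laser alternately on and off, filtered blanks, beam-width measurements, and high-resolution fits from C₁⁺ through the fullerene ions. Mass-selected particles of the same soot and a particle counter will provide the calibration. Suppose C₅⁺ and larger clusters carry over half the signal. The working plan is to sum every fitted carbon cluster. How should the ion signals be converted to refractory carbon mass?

With over half the signal in C₅⁺ and larger clusters, a conversion based on small clusters and borrowed from ordinary carbon black would be unreliable. Here, though, the fits extend through the fullerenes and the calibrant is the same soot, so its unusual fragmentation is built into the measured sensitivity.

Could the sum include carbon that isn't refractory? Organics can contribute to the small carbon ions, but this soot has been heat-stripped and is held in nitrogen in a clean chamber, leaving little source of coatings. High-resolution fitting separates most neighbouring ions, and the laser-off spectra would expose appreciable contamination. Some fullerenes may evaporate on a heated vaporiser, if one is fitted, so laser-off carbon should not automatically be subtracted as background. The filtered blanks supply that baseline.

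Does each ion need weighting by its carbon number? A C₆₀⁺ ion carries twenty times the carbon of C₃⁺, but their ionisation, transmission and detection efficiencies also differ. An empirical calibration absorbs all of these as long as the cluster distribution stays similar. Four hours in nitrogen offers little chemistry to change it, and summing every cluster is less sensitive to modest redistribution than scaling up a minor subset.

What about overlap between the particle beam and the laser? Coagulation and size-dependent deposition can shift the size distribution, so a change in overlap could resemble wall loss. That is a real risk, but the beam-width measurements already provide the means to account for it, including any difference between calibration and chamber particles.

Keep the full sum. Calculate the calibration mass concentration as mass per selected particle multiplied by counted number concentration, and take the slope of summed, blank-subtracted, laser-on carbon signal against it. Divide the identically processed chamber signal by that slope and by the chamber aerosol's beam overlap relative to the calibrant's, which is one if their widths agree. The result is refractory carbon mass concentration, with no separate fullerene correction.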